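Any procedure that separates particles can also take them apart. Their most weakly held components leave first, and then seem never to have been there.

Baculovirus, for example, can ferry free protein into mammalian cells inside its envelope. Filtering a concentrated stock leaves gene delivery nearly normal but can greatly reduce protein delivery, probably because the slack envelope shears and spills its contents.

Gel filtration can undo a pair of proteins joined by opposite charges. Salt screens the attraction, and the column carries the released partners away from each other. Even a conventional low-salt buffer can make them appear not to bind.

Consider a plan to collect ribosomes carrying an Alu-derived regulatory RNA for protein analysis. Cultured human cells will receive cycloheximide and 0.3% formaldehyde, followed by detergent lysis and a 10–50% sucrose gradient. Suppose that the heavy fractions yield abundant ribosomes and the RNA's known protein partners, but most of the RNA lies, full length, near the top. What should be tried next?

The wanted material must stay assembled throughout a separation, and the survival of its core does not show that it has. Ribosomes correspond to the still deliverable viral genome, the RNA to the cargo, and the gradient to the column. An RNA parted from its known partners suggests dissociation, so the complex may be much commoner in cells than the yield implies.

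Virus can be filtered earlier, and the protein pair given less salt. Here, loss can begin at lysis, so protection must start in the cell, and it can take far more fixative than is customary. Try 2% methanol-free formaldehyde for 10 minutes at room temperature, then 100 mM glycine. Sonicate in lysis buffer on ice, five times for 10 seconds at about 30% output, a treatment that fixed polysomes endure. Run 0, 0.5, 1 and 3% alongside, and calculate the RNA's share at 40S and heavier. Accepting broader peaks, adopt the dose at which this share levels off, or the strongest that permits efficient lysis.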